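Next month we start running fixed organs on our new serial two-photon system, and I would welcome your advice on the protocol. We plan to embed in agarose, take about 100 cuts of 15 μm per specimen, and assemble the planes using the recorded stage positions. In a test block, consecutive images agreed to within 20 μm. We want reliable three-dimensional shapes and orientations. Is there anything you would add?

Add fluorescent spherical beads to the agarose, and use their centres to position every plane. Your test leaves room for a steady 2 μm slip per cut, which would total 200 μm and make upright anatomy slope by almost 8°. Stage readings would miss it, and tissue cannot tell you whether a slope is real. A sphere, however, keeps the same centre however deeply you slice it.

Choose agarose beads near 90 μm so that each spans about six sections, and aim for a few hundred in every plane. After stitching, fit a radially symmetric profile to each, drop bad fits, and pair beads with their nearest neighbours in the next plane.

For every pair, take the centre displacement minus the difference between the two unknown plane offsets. Square this, divide by the summed centre variances, and minimise the total across the stack, holding one plane still. Subtract the resulting x and y offsets.

Reserve some beads to confirm that no lean remains. The blade is suspected of causing such one-way movement, but this is unproven, so compare your offsets with its direction.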